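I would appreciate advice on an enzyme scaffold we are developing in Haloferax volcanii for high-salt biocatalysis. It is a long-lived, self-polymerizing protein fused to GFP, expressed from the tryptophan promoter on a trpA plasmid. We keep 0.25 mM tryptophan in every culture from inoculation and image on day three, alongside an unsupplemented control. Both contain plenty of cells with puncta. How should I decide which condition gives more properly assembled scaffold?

Assess amount and reversibility separately, because the frequency of puncta establishes neither. With tagged FtsZ1, stationary-phase leak can produce foci as often as continuous induction does. However, the uninduced foci are multiple, small and around tenfold fainter, and they clear after about 12 hours of growth. Even modest continuous induction gives single, bright, lasting foci that are probably aggregates. Your most impressive cells could therefore be the least useful.

1. Image both cultures and plasmid-free cells at the same settings, leaving room for at least a tenfold difference without saturation.
2. Subtract background from each cell's mean pixel value and plot the results logarithmically. Record the number, size and intensity of puncta.
3. Dilute a tryptophan-free preculture into fresh media containing 0 to 0.25 mM tryptophan. Regrow your continuously induced culture alongside, with inducer.
4. Examine all of them at 0, 6, 12 and 18 hours. Wherever bright solitary foci survive, lower or shorten induction.

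The FtsZ1 evidence is thin, and a correctly built scaffold might also persist. Check the structure or activity of your assemblies before settling on a condition.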